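Someone modelling tumour blood vessels on a chip might reasonably think that more medium from tumour cells makes a better model. About one third gives suitably twisted vessels that still carry fluid. Higher proportions deform them until flow is unreliable, probably by overstimulating the cells.

Likewise, the fastest rate on a liquid-nitrogen impact mill can leave dried root coarser than a moderate rate does, possibly because the strokes are cut short. Grinding longer does not help. Both problems are corrected by turning something down.

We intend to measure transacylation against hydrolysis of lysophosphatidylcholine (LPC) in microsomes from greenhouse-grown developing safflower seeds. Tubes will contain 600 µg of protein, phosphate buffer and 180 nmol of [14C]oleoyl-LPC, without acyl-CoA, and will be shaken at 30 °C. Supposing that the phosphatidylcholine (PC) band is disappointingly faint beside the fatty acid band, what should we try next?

One input is already high, and no lower value is planned. On the far side of an optimum, poor yield looks like insufficient effort, and invites the wrong correction. Adding LPC would resemble enriching the chip's medium, and extending the incubation might be as futile as prolonging the grind. A large LPC excess can leave safflower microsomes making chiefly fatty acid, so real transacylation could be written off. This rests on little evidence and has no known cause. Whereas the mill's best rate must be found by trial, the membranes supply their own reference point.

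1. Quantify endogenous LPC by thin-layer separation and gas chromatography. At about 14 nmol/mg, the amount per tube, E, will be near 8.4 nmol.
2. Cut the addition, A, to E or slightly less, around 7 nmol, using a higher specific activity if needed.
3. Sample over 15 minutes, also testing 0.5, 2 and 5 times E.
4. Credit transacylation with both PC and diacylglycerol, which probably forms from it.
5. Base absolute yields on stock specific activity × A/(A + E).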